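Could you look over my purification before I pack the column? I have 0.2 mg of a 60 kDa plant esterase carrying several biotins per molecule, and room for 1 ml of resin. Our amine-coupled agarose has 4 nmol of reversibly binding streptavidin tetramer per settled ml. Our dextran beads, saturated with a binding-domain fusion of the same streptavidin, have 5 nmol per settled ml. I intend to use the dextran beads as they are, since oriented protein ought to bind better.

The usual approach is to choose the oriented ligand, and its flaw is that it ignores how much ligand the beads hold. That matters when a bulky fusion saturates at a fraction of the density of a chemically coupled resin. Your agarose is sparsely coupled, however, and your fusion has the higher density, at 5 against 4 nmol/ml. Density and orientation both favour your choice, so go ahead.

To size the load, multiply density by usable sites, efficiency and target mass in kDa, then divide by 1,000. With two usable sites and a starting efficiency of 0.75, the fusion should hold 5 × 2 × 0.75 × 60 ÷ 1,000, or 0.45 mg/ml. The agarose, at an efficiency of 0.5, would hold about 0.24 mg/ml.

Pack 1 ml of the fusion resin and apply the whole 0.2 mg, which is comfortably below an 80% working limit of 0.36 mg. Allow 30 minutes of contact, then wash and elute. The efficiencies are only approximate, so assay the flow-through, washes and eluate on the first run.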